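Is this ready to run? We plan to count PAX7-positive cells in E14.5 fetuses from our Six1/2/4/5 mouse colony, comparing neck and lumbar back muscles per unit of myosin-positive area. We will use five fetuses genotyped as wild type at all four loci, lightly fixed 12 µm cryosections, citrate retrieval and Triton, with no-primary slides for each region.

Background is the usual worry, but your no-primary slides will expose autofluorescence and stray secondary binding. The colony raises a subtler question, since deleting a marker's regulators can hide cells that are still present. Treated neurons can likewise lose their marker while a labelling enzyme shows that they remain. In Six quadruple knockouts, PAX7 is probably lower per cell, and detection takes 10 minutes in −20°C acetone plus 10 minutes of air-drying before blocking.

That trap needs mutant tissue, however, and all your fetuses are wild type, where citrate and Triton work. Go ahead: heat in pH 6 citrate at 95°C for 15 minutes, cool for 20, then block, stain and count as planned.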